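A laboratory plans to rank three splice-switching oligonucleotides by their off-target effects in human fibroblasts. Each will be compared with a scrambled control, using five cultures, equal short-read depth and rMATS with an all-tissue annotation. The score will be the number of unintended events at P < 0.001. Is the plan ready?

The score counts entries from a predefined inventory, many of which are absent from the material. In such a count, one real change can probably register again under absent entries that overlap it.

Here rMATS will form events from isoforms that fibroblasts lack. These can raise the total substantially, adding real events along with nonexistent ones, and the cutoff will not eliminate the latter. An oligonucleotide that affects heavily annotated genes might therefore be unfairly rejected.

The plan needs a check that both paths of every counted event exist. Repeat the analysis on the same alignments, using isoforms supported in any treatment or the control, and flag calls found only with the broad annotation. Pool conditions, so that induced splice forms are retained, and require split reads at every defining junction. Rank on the supported events, flagged or not, and report each oligonucleotide's unsupported fraction.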